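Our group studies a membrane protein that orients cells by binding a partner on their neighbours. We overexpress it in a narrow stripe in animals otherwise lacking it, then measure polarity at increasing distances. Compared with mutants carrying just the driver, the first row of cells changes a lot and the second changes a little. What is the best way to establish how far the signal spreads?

Find out how much that second row moves when signalling is impossible. Distant cells can differ from the mutant baseline without receiving the signal, so taking the last altered row can inflate the range.

1. Drive the identical transgene in animals lacking the binding partner. This deserves priority over a wild-type positive control.
2. Give those animals their own driver-only baseline, since the two mutants may start with different polarity. Match genetic backgrounds across all four groups.
3. Score at least five animals per group blind, and use their variance to choose the final number.
4. At each distance, calculate (overexpressing mutant − its baseline) − (overexpressing partner mutant − its baseline), with a confidence interval across animals.
5. Take the range as the last distance showing an excess in the direction the signal predicts, with every nearer row also responding.

The partner mutant should show no clear repolarisation beside the stripe. Also examine neighbouring pairs, because second-row changes that ignore the first row's polarity argue against relay. The subtraction assumes similar nonspecific effects in both mutants, and a wide interval leaves weak spread unresolved.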